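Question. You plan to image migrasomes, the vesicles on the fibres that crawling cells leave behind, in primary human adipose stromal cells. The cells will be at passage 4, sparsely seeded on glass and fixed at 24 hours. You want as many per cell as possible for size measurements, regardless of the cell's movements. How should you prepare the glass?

Model answer. Senescence from prolonged culture is an unlikely obstacle at passage 4.

More important is that the product is described by one process that makes it, which invites us to optimise that process. If a second process also makes it, the conditions best for the first need not give the largest total. Here, selecting a coating for crawling would ignore fibres drawn out when a cell's edge retracts, and could leave fewer vesicles to measure.

Human marrow stromal cells do form migrasomes this way while stationary. They carry more at 24 hours on poly-L-lysine than on fibronectin, collagen IV or laminins, probably because fibres are anchored more firmly. Adipose cells may behave similarly, but that needs checking. Coat parallel coverslips with poly-L-lysine and fibronectin, each at 5 µg/cm². Count around the entire perimeter of over 50 cells per replicate, in three independent experiments, and adopt the coating with the consistently higher median.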